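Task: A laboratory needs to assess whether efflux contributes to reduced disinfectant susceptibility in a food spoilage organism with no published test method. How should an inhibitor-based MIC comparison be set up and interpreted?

Use broth microdilution to compare the disinfectant MIC with and without a subinhibitory efflux inhibitor, and treat a reproducible fall of at least fourfold as provisional evidence of efflux. Include the tolerant isolate, a susceptible strain of the same species and, ideally, a known efflux overexpressor.

First establish a medium, temperature and reading time that give reliable growth. Start with Mueller-Hinton broth at 25 to 30 °C for 24 to 48 hours, or Iso-Sensitest with 10% MRS for lactic acid bacteria. Use about 5 × 10^5 CFU/mL and twofold disinfectant dilutions. For a yeast, adapt the EUCAST antifungal method instead. Keep the plate type constant and minimise Tween and lecithin, since cationic disinfectants adsorb to plastic and are neutralised by these additives.

Measure each inhibitor's own MIC, then use no more than a quarter of it, confirming near normal growth. Typical starting points are PAβN at 20 mg/L or NMP at 50 to 100 mg/L for Gram-negatives, and reserpine at 20 mg/L or verapamil at 50 to 100 mg/L for Gram-positives. Run paired series on the same plate on three separate days, with inhibitor-only, solvent, growth and sterility controls. Keep DMSO at or below 1%, and include ethidium bromide as a known pump substrate.

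The most persuasive result is that two unrelated inhibitors bring the tolerant isolate towards the susceptible strain's MIC. Equal shifts in both strains suggest basal efflux or nonspecific sensitisation, while a twofold shift is within assay variation. PAβN also permeabilises the outer membrane, so check that its effect survives adding 1 mM magnesium. No shift leaves efflux possible, because the inhibitors may miss this organism's pumps.

Confirm with an ethidium bromide accumulation or efflux assay, using CCCP as a de-energised control, then pump expression or a knockout if feasible. To learn whether the difference matters for cleaning, run a suspension test such as EN 1276 at the working concentration and contact time.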